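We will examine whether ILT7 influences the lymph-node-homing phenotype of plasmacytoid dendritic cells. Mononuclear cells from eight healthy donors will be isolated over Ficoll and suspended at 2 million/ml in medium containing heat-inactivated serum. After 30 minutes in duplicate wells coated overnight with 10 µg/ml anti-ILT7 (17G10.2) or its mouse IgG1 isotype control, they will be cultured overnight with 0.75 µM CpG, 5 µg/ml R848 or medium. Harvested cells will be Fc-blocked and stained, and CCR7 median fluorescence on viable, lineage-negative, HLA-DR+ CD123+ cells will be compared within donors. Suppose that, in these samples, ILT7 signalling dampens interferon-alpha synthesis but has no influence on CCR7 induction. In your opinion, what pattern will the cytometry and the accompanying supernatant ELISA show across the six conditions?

I'll follow the dendritic cells first. They come through Ficoll as a small fraction of the mononuclear cells, settle onto the antibody, receive their stimulus and are harvested the next day. Could anti-ILT7 kill or retain enough of them to mislead me? Cross-linking this receptor restrains TLR responses and isn't ordinarily a death signal. Heat inactivation removes complement activity, and mouse IgG1 attached to plastic is poorly placed to direct killing. Mimicking a halving of interferon would require roughly half the producers to die early, which seems unlikely.

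Some cells could stay stuck at harvest, but their interferon is already in the supernatant. Losing them changes the CCR7 median only if retention is both substantial and related to CCR7 level. I have no strong reason to expect that, and viable dendritic cell counts from the paired wells would reveal a large loss. The recovered cells should stay in the gate, since CD123 and HLA-DR persist after activation.

Next I follow the interferon. It accumulates in the medium, with some consumed by neighbouring cells, so I wonder whether lowering it could indirectly lower CCR7. However, TLR signalling induces CCR7 largely through NF-κB without needing the full interferon response, and the supposition is that ILT7 leaves induction intact. Consumption should not reverse the difference between coatings either.

I therefore expect both medium conditions to show low CCR7 and little or no interferon-alpha. CpG and R848 should each raise CCR7, to about the same level on anti-ILT7 as on isotype within each donor. Both should induce interferon-alpha in isotype wells, with lower, probably still detectable, amounts in the matching anti-ILT7 wells. The ranking of the two agonists depends on the CpG class, since class A favours interferon and class B favours maturation, but the pattern should be reduced interferon with preserved CCR7 induction.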